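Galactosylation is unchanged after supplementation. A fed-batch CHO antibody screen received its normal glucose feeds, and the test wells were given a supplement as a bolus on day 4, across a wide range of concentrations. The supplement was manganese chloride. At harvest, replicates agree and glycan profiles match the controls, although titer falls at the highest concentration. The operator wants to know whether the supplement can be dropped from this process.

First consider what kind of additive was tested. A negative bolus result can mislead for a sugar precursor such as galactose or fucose, possibly because it stays scarce beside the glucose being fed. Such sugars deserve a retest in which they replace part of that feed. Laboratories disagree on how much this helps, so check any such sugar with matched doses under both reduced and full glucose.

Manganese is a metal cofactor for galactosyltransferase. It acts at trace concentrations and supplies no sugar, so a bolus is a fair test. Leave the glucose feed as it is and read the result in the ordinary way.

1. Verify the stock concentration, dilutions and addition records, to establish that the wells received the intended amounts.
2. Check that controls received the same volume of vehicle and were harvested on the same day.
3. Look up or measure the manganese in the basal medium and feeds. If they already supply enough, further additions may do nothing.
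4. Confirm that the glycan assay's reference sample gave its expected profile and that the galactosylated peaks were resolved.
5. Plot galactosylation, viability and titer against concentration. Check that the uncertainty is small enough to exclude the smallest shift that would be useful.
6. If any check reveals a fault, correct it and repeat the same bolus series. Otherwise, accept the result.

When the checks pass, record that added manganese gave no useful increase in this line and medium over the range tested, and drop the supplement. The titer loss at the top concentration argues against going higher. Revisit the decision if the cell line, medium or galactose supply changes, because a different step may then limit galactosylation.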